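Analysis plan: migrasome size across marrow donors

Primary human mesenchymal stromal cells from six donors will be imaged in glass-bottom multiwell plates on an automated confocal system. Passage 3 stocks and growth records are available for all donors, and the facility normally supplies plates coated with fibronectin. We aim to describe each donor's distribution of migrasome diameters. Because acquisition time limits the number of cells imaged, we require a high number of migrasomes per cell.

Stromal cells generate migrasomes through edge retraction while stationary, as well as through migration. A plate selected to promote movement may therefore sacrifice yield. Our default coating will be poly-L-lysine at 5 µg/cm², which is expected to outperform fibronectin, probably through stronger fibre attachment.

As that expectation has limited support, we will first compare both coatings at this density in three independent experiments. Sparse cultures will be fixed with paraformaldehyde at 24 hours and labelled with fluorescent wheat germ agglutinin, with TSPAN4 verification in selected wells.

The software will search a complete ring around each cell and will not require a trailing tail. It will accept early triangular and mature rounded migrasomes and report detached objects separately. Each replicate will contribute over 50 cells for counts and over 150 for the proportions bearing fibres and bearing migrasomes.

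Median migrasomes per cell will decide the coating, provided the order agrees across experiments. All donors will then be measured on that surface, and diameters will be reported as specific to it.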